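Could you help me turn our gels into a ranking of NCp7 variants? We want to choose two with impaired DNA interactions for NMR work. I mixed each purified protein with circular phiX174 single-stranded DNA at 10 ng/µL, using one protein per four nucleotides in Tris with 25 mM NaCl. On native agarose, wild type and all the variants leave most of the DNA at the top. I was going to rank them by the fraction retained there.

Repeat the gels before choosing. Concentrated DNA, excess protein, low salt and absent magnesium all promote aggregation, and even a mutant unable to bind zinc can aggregate DNA. Retention could therefore hide the defects you want.

The more telling behaviour is compaction of individual circles, which makes bound DNA migrate faster than free DNA.

Bring the DNA down to 1 ng/µL, approximately 3 µM nucleotides, and check that it is mostly circular. Incubate at pH 7.4 with 100 mM NaCl and 1 mM magnesium for 30 minutes at 37 °C. Try 0, 75, 150, 225, 300, 375 and 600 nM of each protein. Separate on 25 cm of 1% agarose in 0.5× TBE for 17–18 hours at 3 V/cm, staining afterwards.

Wild type should accelerate progressively up to about 300–375 nM and then smear. Rank the variants by their greatest forward shift and the dose needed to reach it, listing the onset of smearing separately. A variant that only retards DNA still binds but probably compacts poorly. Verify your two candidates by atomic force microscopy before committing NMR time.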